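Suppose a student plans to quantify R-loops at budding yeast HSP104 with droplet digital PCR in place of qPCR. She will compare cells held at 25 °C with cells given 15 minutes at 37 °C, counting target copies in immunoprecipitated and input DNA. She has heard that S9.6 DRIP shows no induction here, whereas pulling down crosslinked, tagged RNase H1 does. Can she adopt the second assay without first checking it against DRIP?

Question 1. Does she need a preliminary comparison, or can she go straight ahead?

She can go straight ahead. For this gene, organism and heat shock, the RNase H1 assay, R-ChIP, shows induced enrichment. DRIP does not, although it finds hybrids at constitutive YEF3. Droplets change how recovered DNA is counted, and leave unchanged what each pull-down recovers.

Question 2. What does the disagreement say about hybrids?

The better bet is that they exist and escape DRIP, perhaps through instability, shortness or rarity. Still, R-ChIP counts DNA attached to an enzyme, and formaldehyde could conceivably trap that overexpressed enzyme on very active chromatin with no hybrid involved.

Question 3. How should she design and read the experiment?

She needs three strains at both temperatures: tagged RNase H1, empty vector and a tagged hybrid-binding-deficient mutant. Of the two controls, only the mutant reveals nonspecific trapping of the enzyme. With a 2% input, percent input equals 2 × total immunoprecipitated copies ÷ total copies in the input aliquot. She should adopt R-ChIP now, and infer hybrids if heating raises this value most with the intact enzyme, clearly beyond either control.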